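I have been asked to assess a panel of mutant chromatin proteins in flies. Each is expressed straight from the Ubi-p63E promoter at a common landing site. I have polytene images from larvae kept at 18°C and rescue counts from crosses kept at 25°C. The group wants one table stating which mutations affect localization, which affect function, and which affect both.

Ordinarily I would join the two datasets by genotype, trusting a constitutive promoter to supply a constant dose. The flaw is that cooling can raise the abundance of Ubi-p63E products, even though it weakens GAL4/UAS expression. A mutant might look properly localized only because the imaged larvae had extra protein.

I know this applies to co-expressed MSL1 and MSL2 at 86Fb. For other proteins and sites it is just a working expectation, so I must measure it.

I will grow replicate cultures at both temperatures and immunoblot the sex, stage and tissue relevant to each assay, probing the protein and its partners beside wild type. Using twofold dilutions for calibration, I will compute R as normalized abundance at 18°C over normalized abundance at 25°C. A confidence interval for log R entirely above zero indicates a rise, while R near one makes this explanation unlikely.

Most importantly, I will enter no mutant as "localizes but fails to rescue" until both observations hold at one temperature, against controls with equal transgene copies.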